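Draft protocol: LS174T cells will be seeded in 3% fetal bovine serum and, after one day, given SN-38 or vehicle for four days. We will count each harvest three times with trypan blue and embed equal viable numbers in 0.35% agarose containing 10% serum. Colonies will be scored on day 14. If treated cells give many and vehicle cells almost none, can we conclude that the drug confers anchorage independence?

Comments: Unequal killing would be most readers' objection, but you plate equal viable numbers. My concern is that your only baseline comes from cells kept on short rations. Such a holding period can weaken cells well after it ends. Yeast kept too long in slow continuous culture, for instance, survives a later shift to near-zero growth less well, for reasons unknown.

Your vehicle flask is the culture left waiting. If it underperforms, the gain will be inflated, and you could credit SN-38 with an ability the line already has.

So the conclusion would not follow. Five days in 3% serum can itself leave LS174T nearly unable to form colonies, despite 10% in the agar. The mechanism is unexplained. Please revise as follows.

1. Keep both 3% arms, and add vehicle and drug arms in 10% from seeding.
2. Harvest all four identically and plate 5,000 viable cells per well in triplicate.
3. Confirm that the 10% vehicle cells grow.
4. Report treated minus vehicle efficiency at each serum level, and claim a broader gain only if both rise.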